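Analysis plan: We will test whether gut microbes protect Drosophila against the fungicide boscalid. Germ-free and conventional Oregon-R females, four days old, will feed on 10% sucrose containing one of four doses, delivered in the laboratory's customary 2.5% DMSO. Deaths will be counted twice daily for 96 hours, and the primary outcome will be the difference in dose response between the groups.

The vehicle will be amended to 0.25% DMSO for both groups, using 400× stocks. Under these conditions, 2.5% alone kills germ-free flies while conventional flies tolerate it, which would mimic microbial protection at every dose. Because the lower level is not guaranteed harmless, a 96-hour pilot will come first, with three vials per group at each of 0%, 0.25% and 2.5%. Dosing will begin once both groups survive well without solvent and equally well on the shared vehicle. Each boscalid effect will be estimated against that group's own vehicle control.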